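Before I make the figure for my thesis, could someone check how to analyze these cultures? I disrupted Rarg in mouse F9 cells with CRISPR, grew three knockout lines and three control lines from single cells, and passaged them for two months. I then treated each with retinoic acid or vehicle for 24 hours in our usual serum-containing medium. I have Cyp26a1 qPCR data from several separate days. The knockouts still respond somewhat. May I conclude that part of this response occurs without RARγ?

Yes, provided the lines are true nulls and the response is reproducible.

Residual expression is suspect when a receptor is removed from cells in which a nutrient has already switched on the target. What remains may then date from before deletion, and the remedy is to withdraw the nutrient, delete, and add it back. Serum does supply some vitamin A, but your lines grew from single cells and divided for two months. Any RNA or protein inherited from the founder has long since been degraded or diluted away. The rise over vehicle followed a treatment given well after the receptor was lost, so the standard analysis applies.

First, confirm that every allele is disrupted and that RARγ protein is absent in each knockout line. An in-frame edit or a mixed clone could account for a partial response.

Second, check that your reference genes are stable under treatment and that amplification is close to twofold per cycle. Convert each sample to linear expression as 2^(−ΔCt), where ΔCt is target Ct minus reference Ct.

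Third, subtract vehicle expression from treated expression for each line on each day. Fold changes alone can mislead if the genotypes have different baselines.

Fourth, average those differences across days to obtain one induction value per line. Plot all six, since the independent clones are your replicates for genotype.

Finally, divide mean knockout induction by mean control induction. That ratio is the fraction of the response retained, and one minus the ratio is the fraction that depends on RARγ. Show the uncertainty arising from variation among clones.

You can then state that these cells partly induce Cyp26a1 without RARγ at this dose and time. RARα and RARβ are reasonable candidates for the remainder, although assigning it to either would require perturbing that receptor.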